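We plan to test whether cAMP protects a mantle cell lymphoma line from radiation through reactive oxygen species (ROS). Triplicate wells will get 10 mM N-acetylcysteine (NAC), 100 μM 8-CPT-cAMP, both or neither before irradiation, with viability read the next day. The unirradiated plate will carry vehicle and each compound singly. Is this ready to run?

Your design treats adding a reagent as equivalent to removing one thing. If the reagent does further damage, the consequences get blamed on what you meant to remove. Immunologists face this with clodronate liposomes, which are injected to kill abdominal macrophages but also destroy those in the liver.

For you, death caused by a second action of NAC would inflate the apparent need for ROS. In B-cell precursor leukemia cells, NAC plus 8-CPT-cAMP triggers extensive apoptosis without irradiation, though neither does so alone, and scavenging doesn't appear to be the reason. I can only suspect this in your lymphoma line, but your present controls would miss it.

Before starting, add unirradiated wells containing both compounds and read them at 24 hours. Death clearly above either single treatment disqualifies the pair. I would switch to a one-hour pretreatment with 100 μM ascorbate, which is compatible in the leukemia cells. Put it through that same combination test, and check that it lowers ROS in your line.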